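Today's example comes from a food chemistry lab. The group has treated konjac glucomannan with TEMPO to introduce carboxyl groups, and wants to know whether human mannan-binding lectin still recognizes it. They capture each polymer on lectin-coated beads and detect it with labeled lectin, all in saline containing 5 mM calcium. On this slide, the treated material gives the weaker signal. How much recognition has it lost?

One buffer cannot tell us. With carboxylated mannan, 5 mM calcium can exaggerate the loss, even though calcium vastly outnumbers the carboxylates. Higher calcium restores some binding, but not all. For glucomannan, we have to check.

So titrate both polymers at 5, 30 and 100 mM calcium, holding each level through capture, washing and detection. Divide the treated concentration by the native concentration giving equal unsaturated, blank-corrected signal. If that ratio falls while the native curve stays put, the buffer contributed. Compare where the ratio first levels off, and show the whole series.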